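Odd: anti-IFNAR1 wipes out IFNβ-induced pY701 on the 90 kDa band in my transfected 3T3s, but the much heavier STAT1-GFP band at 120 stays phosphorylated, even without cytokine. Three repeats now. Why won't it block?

My best bet is that overexpressed STAT1-GFP is phosphorylated independently of IFNAR. Excess STAT1 can sometimes pick up phosphate even without IFNAR1, through an unknown kinase, and tagged STAT1 can be slow to lose it. Your 90 kDa band shows the antibody works, though it may mostly reflect untransfected cells.

In order, I'd consider these causes:

- Expression is too high. Try a quarter and a tenth as much plasmid, topped up with empty vector, and see whether pY701 falls relative to total fusion.
- Transfected DNA induced IFN before you added the block, and the fusion stayed phosphorylated. Include the antibody from transfection onward, use endotoxin-free DNA and wait 48 hours.
- The band is a cross-reacting protein. If it persists with GFP alone or a Y701F fusion, change antibody or immunoprecipitate with anti-GFP first.

The quickest test is 1 µM ruxolitinib for 0, 1 and 4 hours, beside continuously blocked and GFP-only wells. Loss with continuous blockade implicates earlier IFN. Loss only with ruxolitinib means JAK activity independent of IFNAR. Persistence through both suggests slow dephosphorylation or another kinase, and a 500 nM staurosporine chase for 30 to 60 minutes should clear only the latter.

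If it stays high, make a stable line sorted for dim GFP, and check that its pY701 is IFN-inducible and blockable. A small tag such as HA may help if GFP slows dephosphorylation, but can give the same background when overexpressed. Meanwhile, measure receptor signaling with endogenous STAT1 in untransfected cultures, since this background can understate induction and mask defects.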